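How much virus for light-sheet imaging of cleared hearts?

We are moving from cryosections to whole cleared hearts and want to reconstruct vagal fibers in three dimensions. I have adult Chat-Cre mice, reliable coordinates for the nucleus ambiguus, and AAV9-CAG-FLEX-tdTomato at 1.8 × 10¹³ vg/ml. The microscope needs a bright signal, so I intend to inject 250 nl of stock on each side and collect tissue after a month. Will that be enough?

Best answer: Use far less, or your mice may not reach collection. AAV in the ventrolateral medulla has been reported to cause abrupt toxicity two to three weeks after injection, even in animals that recovered well from surgery.

Mix 1 µl of your stock with 9 µl of cold sterile PBS to get 1.8 × 10¹² vg/ml. On the right side only, deliver 50 nl at each of three sites about 300 µm apart rostrocaudally, waiting five minutes before each withdrawal. That totals 2.7 × 10⁸ vg, about a seventeenth of your planned dose per side.

Get your brightness from immunostaining tdTomato, using a compatible clearing protocol. Doses like this can label cardiac ganglia in stained sections, but the evidence is thin and you will need to verify sensitivity in whole hearts. No safe threshold is established either. Take a few mice through the entire month first, with humane endpoints agreed and daily checks of weight, breathing and activity. If they decline late, go lower. If fibers look faint, improve staining and imaging before adding virus.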